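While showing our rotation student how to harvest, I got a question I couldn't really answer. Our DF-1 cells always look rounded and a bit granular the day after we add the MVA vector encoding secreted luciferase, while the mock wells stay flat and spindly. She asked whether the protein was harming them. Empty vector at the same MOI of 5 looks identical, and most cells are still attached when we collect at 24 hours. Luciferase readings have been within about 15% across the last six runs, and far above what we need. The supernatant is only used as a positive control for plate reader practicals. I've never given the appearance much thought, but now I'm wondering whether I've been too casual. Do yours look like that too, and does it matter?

That's just how DF-1 cells should look a day after MVA at an MOI of 5, and it doesn't matter for your purpose. You haven't been too casual.

You're seeing the virus's normal cytopathic effect. DF-1 cells are chicken fibroblasts in which MVA replicates well, and at that MOI nearly every cell is infected from the start. The virus takes over protein synthesis, rearranges the cytoskeleton and loosens the cells' grip on the plastic, so they round up and turn granular together. They can still make plenty of virally encoded protein in that state.

Your student asked a good question, and you already have the evidence to take her through it:

1. The mock wells stay flat, so the medium and handling aren't responsible.
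2. Empty vector looks identical to the luciferase vector, so infection accounts for the change, with no sign of extra harm from the protein.
3. Six runs agree within about 15% and give far more signal than you need, so the cells are doing their job reliably.

I'd keep the same MOI and 24-hour harvest, with no extra testing. If she leaves a plate until 48 or 72 hours, she should expect many more floating cells, which is simply the infection running its course. A photograph of mock, empty vector and luciferase wells at the next harvest would make a handy addition to the protocol, so the next student knows what normal looks like.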